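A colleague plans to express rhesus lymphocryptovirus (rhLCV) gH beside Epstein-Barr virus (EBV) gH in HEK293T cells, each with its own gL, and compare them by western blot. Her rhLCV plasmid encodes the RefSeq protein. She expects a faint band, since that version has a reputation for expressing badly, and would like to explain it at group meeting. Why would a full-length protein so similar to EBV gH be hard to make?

The likely reason is a short stretch near residue 614, although the link is unproven. RefSeq NC_006146.1 has three more base pairs there than PX501811, an infectious clone of the same LCL 8664 strain. Four residues, one of them a cysteine, give way to five different ones. Because the frame is preserved, the protein still looks complete and highly conserved.

She can present that difference as fact. She should describe the much poorer expression of the RefSeq version in mammalian constructs as reported, and allow that other construct differences could contribute. A slide blaming a broken disulphide or an assembly error would go beyond the evidence.

Her planned blot cannot supply the explanation, since the expression of either rhLCV version relative to EBV gH is unsettled. The informative comparison is between two rhLCV plasmids that differ only in this stretch. She should edit it to match PX501811, keep the vector, tag and gL supply unchanged, and transfect the edited and original plasmids together in one experiment, in separate wells.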